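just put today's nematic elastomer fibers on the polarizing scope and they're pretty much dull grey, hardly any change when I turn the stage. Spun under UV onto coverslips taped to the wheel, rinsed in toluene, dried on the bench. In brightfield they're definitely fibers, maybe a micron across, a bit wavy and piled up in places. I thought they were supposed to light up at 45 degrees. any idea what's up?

My best bet is that they lost alignment in the rinse. Toluene swells the network out of its nematic state, and undercured or loose fibers can dry into tiny, randomly oriented domains that look grey at every angle. The waves and piles suggest yours lifted and moved.

Compare an unrinsed coverslip, using one straight, isolated fiber between fully crossed polarizers. It should go dark parallel to either polarizer and brighten at 45 degrees. Grey itself is normal, since a micron of aligned material gives only around 100 nm of retardation, and crossed fibers in piles mask the change. A full-wave plate helps, turning even weakly aligned fibers bluish on one diagonal and orange on the other.

If the unrinsed fibers blink, skip the rinse for imaging. For washed samples, collect across a small frame, fix both ends, post-cure for about ten minutes (under nitrogen for acrylates), and keep them taut through rinsing and drying. You may rescue today's by heating above the clearing point and cooling slowly under slight tension.

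If the unrinsed ones are dull too, alignment probably relaxed before crosslinking caught it. Put more UV on the jet just before it lands, exclude oxygen, and raise the wheel speed. For soft acrylate oligomers cured in air, warming the coverslips on the wheel to about 50 °C (below the uncured clearing point) may help by speeding the cure, so compare a warm run with an unheated one. Glass also accumulates charge and disturbs the laydown, so keep collections short. Failing that, stretch a lightly cured bundle and finish curing it under tension.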